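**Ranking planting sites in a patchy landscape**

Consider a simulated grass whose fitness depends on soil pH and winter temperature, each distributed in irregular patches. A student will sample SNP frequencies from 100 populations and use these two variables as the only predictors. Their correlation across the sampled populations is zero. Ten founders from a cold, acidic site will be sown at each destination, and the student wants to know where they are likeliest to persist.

Joint fitting weakens geometric genomic offset in complex simulated landscapes when the drivers of adaptation share a model with correlated proxies. Here the only predictors are two known, uncorrelated drivers, so separate fits offer no advantage.

Proceed in the standard way. Retain the L SNPs above 1% minor allele frequency, choose the factor count from a genetic PCA, and fit one latent factor mixed model containing both variables. Using its coefficient matrix B and each consistently scaled source-to-site difference d, calculate dᵀBᵀBd/L. Sow where this value is lowest.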